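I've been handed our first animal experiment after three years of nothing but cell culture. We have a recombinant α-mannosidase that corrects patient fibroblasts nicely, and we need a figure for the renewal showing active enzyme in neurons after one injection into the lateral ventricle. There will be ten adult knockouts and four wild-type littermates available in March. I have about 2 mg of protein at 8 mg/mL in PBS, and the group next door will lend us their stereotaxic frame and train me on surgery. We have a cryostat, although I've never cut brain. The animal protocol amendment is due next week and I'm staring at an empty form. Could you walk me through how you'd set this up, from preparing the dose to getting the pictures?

I'd give six knockouts enzyme and four vehicle, keep the wild-types as positive controls, and harvest half of each group at 48 hours and half at 96. Neurons can stain much later than fibroblast uptake suggests: ventricular β-galactosidase shows mainly around vessels for the first day and in hippocampal neurons at about two. Your enzyme may differ, hence two times, and waiting probably costs little if its activity lasts for days in your fibroblasts after washout. Pilot the stain on spare wild-type and knockout brain before March, because mannosidase histochemistry is your least certain step.

- On the form, include isoflurane, meloxicam, local anaesthetic, aseptic surgery, warmed recovery, monitoring, humane endpoints and terminal perfusion one to seven days after dosing, so you can adjust. Request three or four practice mice for dye injections and sectioning, and borrow your neighbours' approved wording.

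- Use 5 µL of undiluted stock, giving 40 µg per mouse, so your 250 µL is ample. Keep it sterile, check activity and endotoxin, and spin out aggregates.

- Inject 0.4 mm behind bregma, 1.0 mm lateral and about 2.4 mm below the skull at 0.5 µL per minute. Wait five minutes before withdrawing to limit reflux.

- Perfuse with cold PBS and halve the brain. Freeze the uninjected side for a 4-MU-α-mannoside assay at about pH 4.5. Fix the injected side as 3 mm slabs in cold 4% PFA for two to four hours, since long fixation destroys activity.

- Sink the slabs in 30% sucrose, freeze in OCT and cut 20 µm coronal sections at about minus 20°C. If they shatter, warm the block slightly.

- Start with 1 mM X-α-mannoside at pH 4.5, with 5 mM each of ferricyanide and ferrocyanide, at 37°C for four hours to overnight. The acidity favours the lysosomal enzyme, and vehicle knockouts define background. Follow with NeuN immunostaining using light DAB.

- Photograph all groups with identical settings, taking an overview and hippocampal close-ups. Expect the strongest signal near the ventricles. If vessels stain but neurons don't, try a later harvest before changing the dose.

The figure would show blue product inside NeuN-positive cells, beside activity values for each mouse. If the pilot is faint, try fresh-frozen sections fixed for just a few minutes. Failing that, confocal imaging with antibodies to your enzyme, NeuN and LAMP1 shows neuronal uptake, while the homogenates show that the enzyme in the brain is active.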